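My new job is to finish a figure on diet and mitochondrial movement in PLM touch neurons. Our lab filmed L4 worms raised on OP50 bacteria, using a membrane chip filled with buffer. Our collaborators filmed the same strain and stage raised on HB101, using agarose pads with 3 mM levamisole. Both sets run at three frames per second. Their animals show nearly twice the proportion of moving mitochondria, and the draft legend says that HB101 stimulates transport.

Only the HB101 worms were exposed to levamisole. That alone could give a near doubling of the mobile share, with no contribution from food. I would also expect the drug to take roughly a quarter off anterograde speed, so I will look for that. More movers going more slowly would be suggestive, although these files can never separate diet from preparation.

What the figure needs most is both diets imaged in our chip without drug. Simply putting their paralyzed worms in the chip would not help, since the increase persists under the membrane.

To explain the old discrepancy, I will also divide L4 worms on one diet among chip, levamisole pad, and chip plus levamisole, with one pressure setting throughout. If the last group looks like the pad group, the drug accounts for it. If it looks like the plain chip group, I should examine the mounting. This is worth doing because the effect has little replication and no known mechanism.

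Before scoring, I will settle on one stretch of axon, one recording length and a cutoff of at least 0.6 μm across five frames. Parked mitochondria must wobble less than that in every condition. The mobile ones are small and dim, so I need to see them equally well on pads and in chips.

Each worm gets a fraction, movers over total, and a flux per hour per 100 μm, which is 100 × movers / (hours × micrometers observed). I will keep fraction, flux and speed apart, with the last two divided into anterograde and retrograde. Fractions go into an ANOVA with Tukey comparisons. Around fifteen worms per condition should reveal a doubling, but I will use pilot variance to plan for the noisier flux.

If our collaborators must use levamisole, they need equal dose and exposure for both diets, analyzed apart from our untreated animals. The legend can wait until then.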